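The jaws of a caliper, placed around a small tumor in a mouse's cheek, also enclose skin and muscle. All of it enters the volume formula, so a nearly tumor-free animal can qualify for treatment. Repeating the reading just repeats the error. Whenever a measurement takes in more than its label says, the target is exaggerated, and most severely when it is scarce.

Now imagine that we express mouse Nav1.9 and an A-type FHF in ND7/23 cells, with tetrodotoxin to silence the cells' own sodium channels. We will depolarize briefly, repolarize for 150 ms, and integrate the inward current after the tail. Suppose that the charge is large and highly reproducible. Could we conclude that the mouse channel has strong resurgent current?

An integral gathers everything between its limits, and reproducibility says nothing about how many processes contributed. Those limits are our caliper jaws, and resurgence is the tumor. Is there any muscle? In human Nav1.9 in HEK293 cells, there is. FHF-mediated resurgence peaks at about 2 ms and soon fades, while another current, probably window current, rises over tens of milliseconds and stays, with or without FHF. We should suspect it in the mouse channel too, where it could make feeble resurgence look strong.

Unlike tissues, these components can be told apart by waiting. Record with and without FHF, and lengthen the repolarization to 1 s. If the mouse channel behaves similarly, only the FHF cells should show an early, decaying hump, and both groups should show a plateau. In that case, measure the hump alone, trying a start near 4 ms and adjusting to your control tails. Report the plateau under its own name, and do not subtract it.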